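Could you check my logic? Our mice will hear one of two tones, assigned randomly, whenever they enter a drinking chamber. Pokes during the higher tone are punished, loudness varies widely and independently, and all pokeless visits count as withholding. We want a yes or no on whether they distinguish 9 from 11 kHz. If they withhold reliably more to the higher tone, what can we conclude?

Most people would ask about loudness cues, but varying the level deals with those. Your rates do blend potentially different behaviours, and indifferent components weaken a contrast. Fly brain compartments hide sex differences that way, by lumping enlarged regions with ordinary tissue. In your task, very short visits, probably not drinking attempts, add false alarms and reduce d′, which would exaggerate a threshold.

To mislead you, though, dilution must either erase the difference or distort a magnitude that you need. You want only a yes or no, and are supposing that the difference survives. Visits that ignore randomly assigned tones cannot manufacture it. Score every visit as planned, and on that result conclude that the mice distinguish the tones.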